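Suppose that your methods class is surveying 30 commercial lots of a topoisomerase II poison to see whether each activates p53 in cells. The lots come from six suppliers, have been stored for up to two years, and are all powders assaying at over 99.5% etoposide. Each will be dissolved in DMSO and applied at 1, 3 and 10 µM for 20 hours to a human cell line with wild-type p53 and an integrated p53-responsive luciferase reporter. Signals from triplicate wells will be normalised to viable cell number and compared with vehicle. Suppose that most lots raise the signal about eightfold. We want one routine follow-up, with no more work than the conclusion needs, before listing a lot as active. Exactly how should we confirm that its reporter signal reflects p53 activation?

Etoposide traps topoisomerase II on cleaved DNA, and the resulting breaks stabilise p53. An eightfold reporter increase in wild-type cells is therefore the expected result. The question is whether any alternative is plausible enough to require more than a standard check.

A contaminant or storage product could be responsible, but at the top dose, 0.5% of 10 µM is only 50 nM for an impurity of similar molecular weight. It would have to be very potent and occur across several suppliers, while the main ingredient already explains the effect. DMSO is covered by the vehicle comparison.

Some compounds raise luminescence by stabilising luciferase, and DNA damage can affect promoters independently of p53. Neither is a likely explanation for this response to etoposide, and measuring endogenous proteins bypasses both the enzyme and the integrated promoter.

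Normalisation could inflate the signal, because arrested cells grow larger and may contain more luciferase each. That could alter the exact fold change, but would not produce selective accumulation of p53 and its target in samples loaded for equal protein.

Finally, p53 can accumulate without being transcriptionally active, and its target p21 can rise by other routes. However, both rising together, alongside a p53-responsive reporter and with a known activator, leaves little room for either explanation. A knockout comparison would formally establish dependence, but that is more than listing lots of a well-characterised drug requires.

The appropriate follow-up is therefore an ordinary immunoblot for endogenous p53 and p21. Treat the same cell line with each reporter-positive lot at 10 µM for 20 hours, alongside matched DMSO. Prepare whole-cell lysates, load equal protein with a vehicle sample on each gel, and probe for p53, p21 and a loading control. List a lot as active when both proteins are clearly above vehicle.

Essentially all lots giving the eightfold signal are expected to pass, with high confidence, and no further assay is needed.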